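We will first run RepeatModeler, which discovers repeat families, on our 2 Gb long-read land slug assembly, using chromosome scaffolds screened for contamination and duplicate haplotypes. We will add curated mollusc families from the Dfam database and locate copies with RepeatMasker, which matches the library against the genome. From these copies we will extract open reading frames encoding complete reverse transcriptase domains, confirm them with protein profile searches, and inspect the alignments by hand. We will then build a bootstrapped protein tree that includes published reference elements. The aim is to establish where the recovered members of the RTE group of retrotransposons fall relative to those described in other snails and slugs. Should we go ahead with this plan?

RepeatModeler samples a large genome, typically examining about 400 Mb, which here is a fifth of the assembly. A family with 500 copies would contribute around 100 to that sample, plenty for discovery, while one with ten copies would contribute two and might be missed. The Dfam families will help only where they are similar enough to match. That would matter for a complete inventory or a claim that a lineage is absent, but the aim is to place the members recovered, and missing a rare family does not invalidate their positions.

Truncation is my next concern, because RTE copies often lose their 5′ ends on insertion and later accumulate stops and frameshifts. A full element is roughly 3 to 4 kb, and its reverse transcriptase domain needs about 800 to 900 bases. If RTEs occupied just one percent of this genome, that would be 20 Mb, or around 20,000 copies averaging a kilobase. Even with only one percent retaining an intact domain, there would be about 200 candidates. Long reads span whole elements easily, and a residual indel error every 10 kb would disrupt fewer than a tenth of the domains.

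Automated libraries can also contain mislabelled or chimeric consensus sequences. Here, though, the library only locates copies. The proteins come from the genome itself, are confirmed by profiles and inspection, and are classified by their position among reference elements, so a wrong library label should not carry through. Screened chromosome scaffolds also leave little room for foreign elements or duplicate haplotypes.

Finally, about 300 aligned amino acids is a limited amount of signal. Still, lineages differing by 20 to 40 percent offer 60 to 120 differences, usually enough to identify groups and close relatives. Some deep branches may remain unresolved, and the bootstrap values will show where support runs out.

I am confident that the method fits the question you are asking, and you should go ahead with the plan as described.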